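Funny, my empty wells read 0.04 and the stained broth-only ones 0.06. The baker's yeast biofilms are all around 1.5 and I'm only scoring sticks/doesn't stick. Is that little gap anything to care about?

No, that's normal background. A little crystal violet clings to the plastic and to broth residue, and an extra 0.02 is only about 1% of your biofilm signal, so it won't change any call.

Keep a few stained broth-only wells on each plate and use those as your blank. A common cutoff for sticking is their mean plus three standard deviations, which your yeast at 1.5 will clear comfortably. Carry on as you are.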